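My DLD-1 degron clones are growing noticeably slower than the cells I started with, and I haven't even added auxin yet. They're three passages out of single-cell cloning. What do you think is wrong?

The likeliest cause is that your protein is already partly depleted. Wild-type OsTIR1 can degrade tagged proteins substantially without added auxin, and the tag itself can reduce stability or function. Ordinary clonal variation comes next, particularly this soon after cloning, but it is less convincing if every independent clone is slow.

The quickest check is to blot untreated clones beside the starting cells, using an antibody against the native protein, and run a four-day growth curve from equal seeding densities. Include TIR1-only cells and any untagged sibling clones that went through the same cloning. Leave out selection drugs, which can slow even resistant cells, and test for mycoplasma while you're at it.

If the protein is low, try the TIR1 inhibitor auxinole at about 100 to 200 µM for a day or two, with treated parental cells as a control. Recovery of the protein points to leaky degradation. The lasting fix is OsTIR1(F74G), used with 1 µM 5-Ph-IAA, or doxycycline-inducible TIR1. The original TIR1 has to be replaced, since adding the mutant on top won't stop the leak. If you already use F74G, suspect the tag first.

If the protein stays low with auxinole, or is plentiful but every tagged clone is slow while the siblings grow well, the fusion is probably at fault. Your untreated control then acts as a partial knockdown, which can shrink or hide auxin's effect. Sequence the alleles and check localisation, then move the tag to the other end, lengthen the linker or swap any bulky fluorescent protein for a short epitope such as HA. If that fails, a different degron such as dTAG is worth trying.

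If protein levels are normal and untagged siblings are just as slow, it is probably the cloning. Give them another two or three passages without splitting too sparsely, then keep two or three of the healthiest. A modest, stable slowdown from cloning is workable when each clone is compared with its own untreated control, provided that control behaves like untagged cells in your actual assay. Freeze vials now either way, because continued passaging favours cells that have silenced TIR1, and recheck degradation in any clone that suddenly speeds up.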